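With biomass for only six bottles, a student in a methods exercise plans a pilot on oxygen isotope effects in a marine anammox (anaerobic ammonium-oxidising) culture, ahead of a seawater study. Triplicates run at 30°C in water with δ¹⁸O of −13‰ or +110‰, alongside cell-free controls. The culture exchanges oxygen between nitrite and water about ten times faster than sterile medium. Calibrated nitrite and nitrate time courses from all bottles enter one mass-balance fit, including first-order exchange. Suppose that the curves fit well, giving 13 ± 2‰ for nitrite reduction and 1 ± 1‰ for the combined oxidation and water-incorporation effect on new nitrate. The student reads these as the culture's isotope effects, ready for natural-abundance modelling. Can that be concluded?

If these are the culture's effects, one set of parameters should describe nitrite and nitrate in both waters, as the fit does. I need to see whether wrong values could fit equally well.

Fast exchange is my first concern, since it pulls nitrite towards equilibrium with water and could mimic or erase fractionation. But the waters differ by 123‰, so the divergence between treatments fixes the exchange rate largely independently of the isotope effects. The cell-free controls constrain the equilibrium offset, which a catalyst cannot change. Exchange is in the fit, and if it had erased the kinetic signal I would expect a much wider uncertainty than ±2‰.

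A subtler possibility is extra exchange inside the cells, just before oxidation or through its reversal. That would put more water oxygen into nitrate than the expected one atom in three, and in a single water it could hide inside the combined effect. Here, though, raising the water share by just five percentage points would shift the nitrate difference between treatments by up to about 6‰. I need to ask what a pooled fit would report if that happened. If one water called for 4‰ and the other for −2‰, it would return about 1‰, just as it would if both called for 1‰. Misses of 3‰ are easy to overlook on curves covering tens of per mil, especially when the exchange rate can adjust too. The same averaging could lie behind 13‰. I have been given no estimate from either water alone, so I do not know that they agree.

No calculation from these facts will give me the real discrepancy. It has been found experimentally in such cultures, though not yet widely, that fast exchange can come with fitted effects that change by about five per mil between light and strongly labelled water. Even the combined nitrate term does this. Incompletely modelled exchange is a likely explanation but remains unproven.

I would therefore withhold both numbers from the seawater model and refit the existing time courses one bottle at a time. Matching triplicates would justify pooling. If the estimates separate by water, I would use those from −13‰ as tentative values, because they lie closest to natural conditions, and report the gap as uncertainty that the pooled error bars omit.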